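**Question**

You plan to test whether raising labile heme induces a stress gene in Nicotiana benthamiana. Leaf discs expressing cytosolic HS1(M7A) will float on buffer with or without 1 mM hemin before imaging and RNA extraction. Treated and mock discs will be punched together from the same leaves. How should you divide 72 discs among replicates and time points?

**Model answer**

Wounding induces stress genes, but the mocks are cut identically, which controls for it. More serious is the assumption that an external dose becomes an internal one, since an excluded compound looks inactive however often it is tested. Greasy insecticides can seem ineffective on psyllids without surfactant, probably because they cross the waxy exterior badly. Here, excluded hemin would make the gene seem heme-independent.

Hemin without surfactant can leave even cytosolic heme readings unchanged, probably through limited uptake. Reports conflict, so spend 18 discs on a 24-hour pilot. Across three plants, in duplicate, compare mock, hemin and 1 mM 5-aminolevulinic acid (ALA), all in darkness. If only ALA lowers EGFP/mKATE2, drop hemin. Divide the remaining 54 among six plants, three times up to 24 hours, and three treatments: mock, ALA to raise heme, and 500 µM gabaculine to lower it. Confirm the shifts in the cytosol, since nuclei barely register them.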